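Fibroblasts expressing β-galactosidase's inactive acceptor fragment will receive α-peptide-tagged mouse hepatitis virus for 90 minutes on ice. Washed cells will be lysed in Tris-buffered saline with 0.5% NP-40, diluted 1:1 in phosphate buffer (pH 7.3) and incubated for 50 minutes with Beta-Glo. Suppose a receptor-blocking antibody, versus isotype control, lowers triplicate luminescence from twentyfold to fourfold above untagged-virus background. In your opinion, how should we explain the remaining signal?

Let's start with what makes the light. On ice, virus attaches, but endocytosis and fusion are essentially stopped. NP-40 then dissolves both cell and viral membranes, letting the tag meet the acceptor wherever the virus was sitting. We are measuring tagged material that survived washing. Subtracting background takes us from 19 units to 3, so the antibody removed about 84% and left 16%.

Now suppose we attributed that 16% to a second receptor and turned out to be wrong. Working backwards, we would reach the wash. Tagged virions or debris stuck to plastic or cell surfaces would complement after lysis. Untagged virus stays dark however much sticks, and the isotype wells contain the same carryover, so both controls would look fine. To explain the whole remainder, such sticking need only supply about a sixth of normal binding, which is quite plausible. That would undermine a second-receptor claim, but it would leave the antibody effect intact.

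One step earlier, we might have left some receptors unblocked. A virion carries many spikes and can hold on through a few free receptors, so this could also supply a remainder of this size, particularly since we haven't established antibody saturation. We needn't give much weight to fusion during the cold incubation, because it should be minimal and lysis produces signal without it.

Our best explanation is therefore ordinary residual attachment, probably nonspecific sticking with some incomplete blockade. Most binding depends on the targeted receptor, and the remaining signal is no evidence of entry or an alternative receptor. If we need to apportion it, we can titrate the antibody to a plateau, compare receptor-negative cells expressing the acceptor, and run cell-free wells with acceptor lysate added after washing. Those would reveal incomplete blockade, receptor-independent retention and binding to plastic, respectively.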